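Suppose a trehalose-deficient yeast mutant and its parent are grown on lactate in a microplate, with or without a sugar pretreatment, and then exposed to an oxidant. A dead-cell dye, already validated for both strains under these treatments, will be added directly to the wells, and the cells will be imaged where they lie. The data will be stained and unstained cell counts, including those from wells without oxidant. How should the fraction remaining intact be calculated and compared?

Begin with what stands between treatment and readout. Let b be the intact fraction without oxidant, s the fraction of those cells that withstand the oxidant, and d the fraction surviving any later transfer. The observed fractions are b × s × d(stressed) and b × d(unstressed), so:

Observed ratio = s × d(stressed) / d(unstressed).

In a plating assay, the last factor can matter. Lactate-grown *Candida albicans* tps1Δ loses viability in PBS, and the two d values need not match. Colony comparisons therefore call for checking recovery in the diluent against fresh medium.

Here the dye goes into the culture and the cells stay in their wells. With no transfer, both d values equal one, whatever causes the loss in buffer. The observed ratio reduces to s.

For each well, divide unstained cells by total cells. Divide that fraction by the corresponding fraction without oxidant, matching strain and pretreatment. Then compare pretreated and untreated values within each strain at the same dose, across independent cultures. There is no diluent to test, so use the ordinary normalization and report it as survival by dye exclusion.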